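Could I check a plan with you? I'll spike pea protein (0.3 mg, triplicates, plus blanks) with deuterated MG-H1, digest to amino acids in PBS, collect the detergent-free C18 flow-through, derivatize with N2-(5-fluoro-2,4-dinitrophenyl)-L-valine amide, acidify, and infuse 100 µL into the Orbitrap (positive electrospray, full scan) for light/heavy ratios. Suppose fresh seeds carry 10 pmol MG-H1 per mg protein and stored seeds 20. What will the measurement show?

Each sample contains 3 pmol of MG-H1 for fresh seeds or 6 pmol for stored seeds. Digesting 0.3 mg of protein also releases roughly 3 µmol of ordinary amino acids, so the target is only one or two parts per million of the mixture. The C18 step removes detergent, but polar amino acids and PBS salts accompany MG-H1 into the flow-through, and derivatization adds excess reagent.

The deuterated standard should cancel ion suppression because light and heavy forms are suppressed alike. However, this helps only if both remain detectable. With infusion, salts, reagent and amino acid derivatives all compete for charge at once, then fill the instrument's limited ion capacity. A full scan spans roughly four orders of magnitude, whereas this mixture requires about five or six. Even before allowing for salt, a million-ion fill would contain only a few target ions. Dilution would not improve that proportion.

Background does not cancel either. Any interference at the light mass adds only to the numerator, pulling the apparent stored-to-fresh ratio towards one.

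The spectra will most likely show salt clusters, reagent and abundant amino acid derivatives, with no quantifiable light MG-H1 peak in either group. The heavy peak may also be missing unless the spike is large, and the true twofold difference will not be recovered. The derivatives should instead be separated by reversed-phase LC, with the salt front diverted to waste, and measured by narrow-window SIM or targeted MS/MS. A digest spiked with about 3 pmol would confirm adequate sensitivity.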